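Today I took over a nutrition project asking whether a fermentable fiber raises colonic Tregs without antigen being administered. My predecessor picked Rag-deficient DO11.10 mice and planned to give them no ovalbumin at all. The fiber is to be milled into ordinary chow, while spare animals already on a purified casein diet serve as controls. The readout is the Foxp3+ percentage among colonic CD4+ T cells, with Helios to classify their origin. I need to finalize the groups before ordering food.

This design could make an inert fiber look effective. On chow alone, these mice can have a greater Foxp3+ percentage in the intestine than wild-type mice do, although the thymus has essentially no Tregs and the spleen very few. Purified casein diet lowers that background. The planned groups could therefore differ simply because of their base diets.

First, and most importantly, I will order four diets: chow with and without fiber, and purified diet with and without fiber. Base diets will start before weaning. The fiber effect is the supplemented value minus the unsupplemented value for the same base diet and tissue.

Second, I will measure colon, small intestine, mesenteric nodes, spleen and thymus in unsupplemented animals. I cannot assume zero even on purified food. The evidence is slim and differs among labs, so this pilot will show what our chow and microbiota produce.

Third, if gut Tregs turn up, I will verify that they bear the transgenic receptor, have no counterpart in the thymus and are fewer on purified food.

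Fourth, I will count cells per colon. Fiber could raise the percentage merely by reducing other CD4+ T cells.

Fifth, I am dropping Helios as a test of origin. Background cells can look thymic by Helios, Neuropilin-1 and DNA demethylation alike. Direct examination of the thymus is more informative, with CD101 as support at most.

Sixth, any claim of new conversion will need either verified Treg depletion through a Foxp3-driven diphtheria toxin receptor before supplementation, or transfer of naive Foxp3-negative cells into congenic hosts. Any claim of tolerance will need an antigen challenge.

Finally, I will avoid calling an effect antigen-independent. Withholding ovalbumin does not exclude cross-reactive food or microbial antigens, which are the likely, though unidentified, source of the background.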